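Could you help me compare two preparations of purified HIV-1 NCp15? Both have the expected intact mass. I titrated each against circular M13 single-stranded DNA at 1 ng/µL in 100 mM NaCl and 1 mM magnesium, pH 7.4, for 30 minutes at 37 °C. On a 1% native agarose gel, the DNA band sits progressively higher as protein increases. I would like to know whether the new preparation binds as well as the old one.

You can analyse this as a conventional retardation assay. That reading fails when a protein collapses long single-stranded circles so tightly that they overtake free DNA, as mature NCp7 does near saturation in a dilute mixture like yours. Your protein is the intact precursor NCp15, which coats the DNA and slows it. The upward shift is therefore the right measure of binding.

1. Measure both protein stocks by the same method, since a concentration error would look like a difference in activity.

2. Express each dose as a concentration and as protein per nucleotide. Your DNA contains about 3 µM nucleotides, so 0.15 µM protein is one per 20 nucleotides and 0.3 µM is one per 10.

3. Run matching doses of the two preparations on one gel, using the same DNA stock, buffer and incubation time. Put protein-free lanes at both edges to reveal uneven running. Stain afterwards and avoid saturating the image.

4. Identify the circular DNA in the controls and note any linear contaminant, so that you follow the same species throughout.

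5. Measure the distance from the well to the centre of each band. Calculate relative retardation as 1 − (sample distance / free DNA distance). If any lane has material stuck in the well, record it separately, because it has no useful migration distance.

6. Plot retardation against protein concentration, extending the series if it has not levelled off. Compare the plateaus and the doses giving half the maximal shift. Each circle binds many proteins, so this midpoint is a practical measure of activity and should not be reported as a dissociation constant.

7. Repeat with independently prepared dilutions. If the curves agree within the variation between repeats, the preparations bind equivalently in this assay. If the new one consistently needs more protein for the same shift, it has less binding activity.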